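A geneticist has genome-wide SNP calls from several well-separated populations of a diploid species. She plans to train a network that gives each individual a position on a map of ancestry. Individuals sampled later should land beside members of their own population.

**1. She chooses contrastive learning, which pulls two corrupted copies of an individual together. Why not make the copies just by blanking calls?**

Keeping ancestry information intact does not make a network use it. Blanking announces the damage and leaves everything else exact, which may permit matching by individual quirks. That mechanism is unproven, but she risks around four times as many misassigned newcomers as with allele changes. Heavier blanking is no cure.

**2. How should she make each copy?**

She should pick a fresh probability uniformly between 0 and 0.99 and alter each marker with that probability, leaving no flag. Both 0 and 2 go to 1, while 1 goes to either homozygote equally often. As a supplement, she then blanks calls at an independently drawn rate from the same range and one-hot encodes the four states.

**3. How can she verify the choice, given that its supporting evidence is narrow?**

She can cross maximum rates of 0, 0.5 and 0.99 for both corruptions over several seeds, scoring held-out individuals by three-nearest-neighbor classification. Gaps near one percentage point settle nothing.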